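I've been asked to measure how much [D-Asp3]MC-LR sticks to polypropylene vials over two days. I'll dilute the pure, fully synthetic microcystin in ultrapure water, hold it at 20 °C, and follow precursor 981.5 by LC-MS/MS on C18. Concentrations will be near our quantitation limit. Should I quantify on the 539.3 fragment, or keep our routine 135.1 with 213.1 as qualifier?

I would be trusting one peak to represent one compound. That goes wrong when a relative has the same measured properties, because its signal is credited to the compound I expect.

It can happen with this very analyte. Extracts rich in MC-LR can contain isomers lacking an Adda backbone methyl, which elute with [D-Asp3]MC-LR and give both routine fragments. The result reads high despite passing its checks, and 539.3 is needed to exclude them.

But those isomers have to come from somewhere. My vials will contain one synthetic compound and water, and sticking to plastic won't move a methyl group. Switching would only cost me signal when I have little to spare. I'll quantify on 135.1, qualify on 213.1, and compare the stored solutions with fresh dilutions as usual.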